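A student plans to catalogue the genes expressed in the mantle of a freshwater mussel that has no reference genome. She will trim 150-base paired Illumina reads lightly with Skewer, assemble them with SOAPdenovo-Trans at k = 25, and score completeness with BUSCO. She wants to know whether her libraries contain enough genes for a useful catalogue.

A hasty reading of a low score would blame the libraries for genes that may have been lost through read preparation.

**1. Why might keeping more reads give her fewer genes?**

Assemblers respond differently to trimming. Trinity and Trans-ABySS usually gain a little completeness from a light trim. SOAPdenovo-Trans at k = 25 recovers only about half as many BUSCO genes after light Skewer trimming as after strict Trimmomatic trimming. That is established for version 1.03 with 101-base paired Illumina reads from diploid and tetraploid blueberry. Her species and read length differ, so she must test a light trim before trusting it.

**2. How should she set up that test?**

She should first run Rcorrector with its defaults, saving the raw files because correction may hide real variants. Correction generally helps completeness, but trimming is still needed.

One copy of the corrected reads goes through Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15 and MINLEN:30. She should hold those settings even if almost a quarter of the reads disappear. Another copy gets her Skewer trim. She then assembles both with identical settings and scores both with BUSCO.

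**3. How should she act on the scores?**

A clear lead for strict trimming means she should adopt it, although the lead does not explain why it helps. If light trimming does at least as well, and recovery is good for mantle tissue, she can keep it. Two poor scores clear neither treatment and call for another k-mer size or assembler.

To choose the assembler, she should compare Trinity with SOAPdenovo-Trans at k = 21 and with multiple k-mers. On strictly filtered reads, those settings can equal or beat Trinity's completeness, though multiple k-mers sometimes cost contiguity and accuracy. She should judge her libraries by the best of these assemblies.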